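When does "no difference from the control" mean "no effect"?

In deuterium magnetic resonance imaging, room lighting can emit radio noise while switched off, probably because its drivers remain powered. Scans with lamps on and off then look alike, and the lighting escapes blame unless it is isolated at the breaker.

In plant cells, an inducible gene for making the hormone auxin can leak enough to stimulate callus growth without inducer. Induced and uninduced cultures may grow similarly, so the gene seems useless until they are compared with wild type.

Both comparisons fail because the influence being tested is present on each side.

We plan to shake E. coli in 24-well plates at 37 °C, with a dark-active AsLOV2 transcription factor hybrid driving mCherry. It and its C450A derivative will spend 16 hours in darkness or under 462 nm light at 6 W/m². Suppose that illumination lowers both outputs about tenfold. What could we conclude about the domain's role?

Here too the reference contains the machinery under test, merely disabled. Like the powered driver or the leaky gene, the mutant domain may still act, and matching drops would then falsely suggest that repression bypasses it.

In fact, C450A hybrids switch off under this exposure despite aeration, probably because the flavin is photoreduced. The mutation covers brief handling light, whereas overnight illumination produces lit-state behavior. The supposed result is therefore compatible with real switching. To decide:

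1. Add the insert-free factor, equivalent to the wild-type plant cells, and a factor-free strain for background.
2. Grow every strain lit and dark for all 16 hours.
3. Measure culture temperature, since a few degrees of heating also inactivates hybrids.
4. Divide fluorescence by density. If temperatures match and both hybrids approach background while the insert-free factor stays high, conclude that both respond to light through the domain.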